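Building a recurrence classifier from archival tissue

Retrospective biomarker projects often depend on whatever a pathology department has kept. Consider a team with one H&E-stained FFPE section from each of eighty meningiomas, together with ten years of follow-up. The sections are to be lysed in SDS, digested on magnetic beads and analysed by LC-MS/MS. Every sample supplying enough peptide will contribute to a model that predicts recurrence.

A hastily built classifier could underrepresent small specimens, because reducing and alkylating H&E lysates can cut peptide recovery as much as fivefold and push them below the loading threshold. Eosin is probably responsible. To preserve those cases, perform SP3 protein clean-up first. Immobilise proteins on beads in 70% acetonitrile, then wash with 70% ethanol twice and acetonitrile once. Introduce DTT, iodoacetamide and trypsin, successively, only after resuspension in ammonium bicarbonate. Recovery should resemble that of unstained material, but evidence across tissues is lacking, so measure it on paired spare sections beforehand.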